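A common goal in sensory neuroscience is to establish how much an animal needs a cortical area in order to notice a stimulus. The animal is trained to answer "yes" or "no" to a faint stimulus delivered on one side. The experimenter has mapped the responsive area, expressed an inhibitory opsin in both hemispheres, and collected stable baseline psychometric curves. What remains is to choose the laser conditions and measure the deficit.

Most experimenters first silence the contralateral area and treat the ipsilateral one as a control. Yet either manipulation can bias reports, the former toward "no" and the latter toward "yes". Their difference then exaggerates the deficit. Even against laser-off trials, the contralateral threshold shift can be several times the bilateral one.

A sounder procedure has four steps.

1. Interleave contralateral, ipsilateral and simultaneous bilateral silencing. A reasonable but untested allocation is 12% each, with 10% off-brain light and 54% no laser.
2. Present all amplitudes, including zero, in each condition. Match light per site and record to confirm comparable suppression.
3. Fit P(yes) = 1/(1 + exp(−(b0 + b1 × amplitude))) and compare each condition with laser-off. Examine bias, b0, and sensitivity, b1, separately, since threshold mixes them.
4. Confirm that opposing shifts in b0 and false alarms cancel bilaterally, then take the remaining bilateral sensitivity loss as the sensory contribution.

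Results vary between laboratories, and cancellation may fail in active sensing or fine discrimination. Test it in every new preparation.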